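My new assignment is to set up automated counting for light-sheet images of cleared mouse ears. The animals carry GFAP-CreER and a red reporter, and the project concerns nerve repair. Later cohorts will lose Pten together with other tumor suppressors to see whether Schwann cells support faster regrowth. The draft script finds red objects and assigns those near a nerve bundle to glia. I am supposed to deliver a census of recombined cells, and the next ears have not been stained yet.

Nerves and vessels travel together in skin, so this script would quietly count a red endothelial cell as glia. That error could matter far more than its frequency suggests. GFAP-CreER can recombine in scattered skin endothelium, which stays free of lesions without Pten and Trp53 but gives angiosarcoma in nearly all animals also lacking Ptpn12. That is known for just one line, so ours needs its own count.

I will request CD31 and ERG on the next ears, including uninduced controls, with PROX1 to separate lymphatics. Then I will reverse the search: segment CD31-positive vessels, identify their ERG-positive nuclei, and ask which of those cells are red. Each candidate gets a confocal check, since light-sheet blur could merge neighbors.

The output will be red endothelial cells divided by all endothelial cells examined. To claim less than 0.1%, I need about 3,000 with no positives, drawn from several mice. I will also ask for paw and perianal skin. Any real labeling means checking the deletion cohorts regularly for dark lesions.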